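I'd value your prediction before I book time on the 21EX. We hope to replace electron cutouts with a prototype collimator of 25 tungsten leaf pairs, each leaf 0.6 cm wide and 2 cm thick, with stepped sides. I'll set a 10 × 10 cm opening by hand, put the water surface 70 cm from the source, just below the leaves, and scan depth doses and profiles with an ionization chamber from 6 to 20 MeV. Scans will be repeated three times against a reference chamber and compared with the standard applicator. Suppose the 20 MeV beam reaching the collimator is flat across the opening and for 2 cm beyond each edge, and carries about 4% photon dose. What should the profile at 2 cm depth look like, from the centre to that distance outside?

Consider a 20 MeV electron arriving at the collimator. If it passes through the opening, it enters the water almost immediately and loses about 4 MeV in the first 2 cm. It is still travelling mostly forward, having strayed only a few millimetres, so the edge remains fairly sharp at the measuring depth.

If it strikes a leaf, it meets roughly 36 to 39 g/cm² of tungsten, against a range of about 10 g/cm². It stops within the first 5 or 6 mm. Even at a stepped joint, where about half the thickness may lie in its path, it cannot get through. Direct electron leakage would require an open gap, which the steps remove.

While stopping, however, it radiates roughly 40% of its energy as photons. Could these fill in the shielded region? About a quarter of that energy survives the remaining tungsten, or around 2 MeV per electron, and photons deposit only about 2% of their energy per centimetre of water. That gives roughly 0.04 MeV per centimetre, against 2 MeV per centimetre for an unblocked electron, or about 2%. The incoming 4% photon dose is attenuated about fourfold to fivefold, adding roughly 1%. Leakage would have to be several times larger to spoil the field.

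An electron grazing a leaf end can also scatter back into the opening. Such electrons are few and degraded in energy, so they should add at most a few percent near the edge, mainly at shallower depths.

The profile should therefore be a well-defined field, flat within a few percent to about 4 to 4.5 cm from the axis, and falling through 50% at about 5.1 to 5.3 cm. The 80% to 20% penumbra should be roughly 5 to 8 mm, depending partly on chamber size. By 2 cm outside the edge, the dose should settle to a mostly photon tail of roughly 2 to 4% of the central value, with little ripple from the joints. Booking the time is reasonable.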